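If a thawed protein solution grows no cloudier, a biochemist naturally supposes that the protective additive worked. But the protein may have clumped before measurement began, and the additive may only be stopping the clumps from enlarging. Spinning the tube reveals how little remains dissolved. A steady appearance can cover damage already done.

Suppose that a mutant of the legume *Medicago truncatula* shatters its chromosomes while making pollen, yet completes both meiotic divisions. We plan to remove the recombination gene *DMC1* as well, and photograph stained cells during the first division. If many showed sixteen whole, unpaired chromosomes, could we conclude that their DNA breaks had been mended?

Here too, the evidence is collected before anything has pulled sound material apart from damaged material, so both count as rescued. The photograph resembles the steady cloudiness reading, and the second division supplies the spin. Stopping early risks mistaking tidier chromosomes for mended ones.

In Arabidopsis, such unpaired chromosomes can hide breaks, probably because each broken copy is held against its sister until anaphase II. To learn whether the legume does this, examine about 50 cells at or just after that stage, from several plants, for wild type, each single mutant and the double. Conclude that repair is restored only if breaks are shown to form and fragments remain about as scarce as with *dmc1* alone. Then check that seed set approaches that of the *dmc1* single mutant.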